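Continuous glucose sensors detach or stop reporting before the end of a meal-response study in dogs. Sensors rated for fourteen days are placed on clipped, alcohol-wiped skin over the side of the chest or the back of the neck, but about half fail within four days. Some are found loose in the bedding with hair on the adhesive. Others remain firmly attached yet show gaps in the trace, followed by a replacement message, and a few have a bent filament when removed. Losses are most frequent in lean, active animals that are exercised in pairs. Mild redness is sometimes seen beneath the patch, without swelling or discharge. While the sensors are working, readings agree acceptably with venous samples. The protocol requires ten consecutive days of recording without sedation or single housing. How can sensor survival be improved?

Your best gain should come from extra adhesive plus a fitted garment. Hair on loose patches points to a poor skin bond, while gaps and bent filaments suggest knocks, skin shear or contact with muscle in lean dogs.

Clip closely with a number 40 blade, ideally the day before, then degrease and let the skin dry fully. Add a few small drops of tissue adhesive around the patch rim, clear of the filament, and press for 30 to 60 seconds. Cover with a flexible overpatch and a snug recovery shirt, introduced a few days beforehand.

Glue won't prevent filament damage, so choose the site with the most pinchable tissue and least movement while the dog stands, often the dorsolateral chest well behind the shoulder. Avoid harness lines and the scruff, which playmates grab. Keep the pairs, but substitute leash walks for wrestling.

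Pilot this in about six dogs with sensors at two sites, logging each failure as detached or attached. Gaps after exercise suggest trauma, whereas reversible dips during sleep suggest compression. Mild redness is probably adhesive irritation, so rotate sites and use adhesive remover.

Even then, some sensors won't last ten days. Apply them a day early, schedule key meals first, and budget two per dog. If the record must be unbroken, overlap sensors, adding the second around day three.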